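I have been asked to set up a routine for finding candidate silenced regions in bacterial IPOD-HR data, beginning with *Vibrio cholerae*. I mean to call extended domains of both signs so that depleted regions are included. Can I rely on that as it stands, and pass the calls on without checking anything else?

Yes, calling both signs is the right default, and it finds a class that positive calling misses. That much is established for a *V. cholerae* strain growing exponentially in rich medium and crosslinked without rifampicin, where some quiet, AT-rich regions overlapping H-NS sites are persistently negative. For other strains or protocols, running both searches is how I will learn whether the class is there.

I cannot pass on the individual calls unexamined, though. A dip might reflect one odd replicate, scant reads or the subtraction of heavy polymerase signal. I need to draw the unsubtracted replicates against input and polymerase, with known silenced islands as my first cases. When depletion reproduces, input is sound and polymerase is low, then yes, I can list the region as a candidate. Otherwise its score is no argument for binding.

Saying that a particular protein sits there takes separate evidence, such as ChIP-seq, even for a region that passes.

I will build those three checks into the routine and have it deliver positive domains and screened negative candidates as distinct lists.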